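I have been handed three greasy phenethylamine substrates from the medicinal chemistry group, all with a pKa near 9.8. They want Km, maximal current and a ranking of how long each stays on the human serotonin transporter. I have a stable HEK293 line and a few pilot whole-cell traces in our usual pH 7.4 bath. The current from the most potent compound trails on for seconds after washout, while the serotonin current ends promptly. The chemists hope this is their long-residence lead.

I should record everything, serotonin included, in MES bath at pH 5.5, and measure decay by switching straight into 100 µM cocaine. These amines enter cells as neutral bases, inhibit from within, then seep out and reactivate the transporter. That alone could produce the pilot tail.

Acidifying cuts the neutral fraction about 80-fold. With the pipette at pH 7.2, I will apply each concentration for 5 seconds at −60 mV, normalize to 10 µM serotonin in that cell, and fit I = Imax·C/(Km + C).

Even acidic buffer can leave a false tail, so the blocker decides the ranking. I will go from five to ten times Km into cocaine within 100 ms, treat serotonin identically, and fit single exponentials. The lead's entire advantage may vanish, which would indicate rebinding. If it matches serotonin, near 3 s⁻¹, its off-rate is unresolved. Only surviving slowness supports slow release or a slow conformational step.

Other labs report mixed results, so I will check that serotonin's Km barely moves, and try tenfold more compound to expose residual leakage.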